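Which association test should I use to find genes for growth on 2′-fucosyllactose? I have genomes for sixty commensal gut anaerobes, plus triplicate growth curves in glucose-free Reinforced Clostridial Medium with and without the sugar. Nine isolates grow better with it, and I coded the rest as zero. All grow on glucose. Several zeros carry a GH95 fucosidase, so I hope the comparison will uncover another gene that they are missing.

Retest your zeros in a second basal medium and measure whether the sugar disappears before running any association. Some clostridia gain nothing from 2′-fucosyllactose (2′-FL) in your medium but consume it in yeast-Casitone medium. Coding such strains as zero would weaken real associations and send you after a missing gene that may not exist. Triplicates merely repeat the error, and glucose growth does not test the machinery needed for an oligosaccharide.

Set up your original broth and yeast-Casitone (YCFA minus its fatty acids) together, with 1% 2′-FL. Each needs its own no-sugar, glucose and uninoculated controls, plus a known user. Read growth for 48 hours. For each strain and medium, calculate the area under the 2′-FL curve minus the area under the no-sugar curve, and judge it against replicate variation.

Next, run every supernatant on thin-layer chromatography with uninoculated medium and 2′-FL, lactose and fucose standards. If lactose and fucose both pile up, you have shown cleavage only. Leftover fucose alone is compatible with the lactose being eaten. Confirm fermentation by looking for acetate or butyrate above the no-sugar level.

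For GH95 carriers that remain negative, confirm that the gene is intact. Then look for both a signal peptide and a fucosyllactose transporter, including its binding protein. Either finding justifies another medium. With neither, the enzyme probably never meets the sugar, as in many *Bifidobacterium breve* strains, and a negative is expected.

Now recode each strain. Assign one for substrate loss with extra growth or fermentation in any medium, noting where and how much. Assign zero, meaning "use not detected" under your listed conditions, when the sugar survives across media while the known user consumes it. Treat single-medium growth negatives as missing data.

This effect is documented only narrowly, in *Clostridium perfringens*, so only retesting will tell you whether your labels change.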